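A hasty reader of a food microbe survey takes few sequence reads to mean few bacteria. Yet primers aimed at the gene gyrB also copy its relative, parE, which supplies most reads for some species. Discard those as off-target, and these species dwindle on paper. Throwing away unequal shares of a signal rewrites a comparison.

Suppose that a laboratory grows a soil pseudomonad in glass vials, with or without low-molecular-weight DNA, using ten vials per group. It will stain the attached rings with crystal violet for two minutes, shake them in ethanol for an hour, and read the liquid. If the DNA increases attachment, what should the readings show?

Here too, only part of the signal may get counted, and that part can vary with the thing being compared. Dye remaining on the glass is the counterpart of the rejected reads. DNA-treated films can keep more of it, so the readings might show an understated increase, or none.

Beautifully consistent ethanol readings can thus match while bound dye differs. Unlike rejected reads, the missing signal isn't waiting in a file, so keep the vials. Drain them, give every one an hour in 10% acetic acid at the same volume as the ethanol, and read at 570 nm against the acid. Compare that fraction too before announcing that DNA does nothing.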